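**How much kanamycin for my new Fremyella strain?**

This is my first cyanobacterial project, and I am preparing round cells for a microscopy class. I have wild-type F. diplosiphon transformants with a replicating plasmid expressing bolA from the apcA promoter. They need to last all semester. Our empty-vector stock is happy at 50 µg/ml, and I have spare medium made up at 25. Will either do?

Both will probably kill it. Use 3.5 µg/ml at most to begin with, plus a spare flask near 2. Plasmid-borne BolA overexpression can cut the sustainable dose to roughly a tenth of the vector's, probably because stronger selection favors extra copies and lethal protein levels.

Don't trust early greening, which can occur at about four times the sustainable dose. Subculture several times, spinning down a sample each time, and go lower if the supernatant turns blue or pink from lysis. The threshold is approximate and selection this light can be unreliable, so check the plasmid regularly.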